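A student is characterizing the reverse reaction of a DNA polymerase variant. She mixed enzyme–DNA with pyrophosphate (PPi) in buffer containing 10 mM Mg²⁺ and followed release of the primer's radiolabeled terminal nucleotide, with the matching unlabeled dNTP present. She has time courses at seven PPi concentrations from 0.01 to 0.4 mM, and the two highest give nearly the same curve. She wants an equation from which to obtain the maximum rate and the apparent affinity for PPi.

The equation follows from what happens to each labeled primer.

1. An enzyme–DNA complex can react only while PPi is bound. If binding equilibrates quickly compared with the reaction, and PPi is in large excess over enzyme, the bound fraction is θ = [PPi]/(Kd,app + [PPi]).

2. Bound complexes release labeled dNTP with rate constant kmax. The unlabeled dNTP keeps that label from being reincorporated, so the amount of labeled primer, L, obeys dL/dt = −kmax θL.

3. Integration gives L = L₀exp(−kt). Product therefore rises as A[1 − exp(−kt)], where A is the amplitude and k = kmax[PPi]/(Kd,app + [PPi]).

4. This treatment assumes that the added PPi stays dissolved. That becomes a concern when approaching saturation takes more than roughly 5 mM PPi, where it precipitates with magnesium. In that case, one keeps PPi and Mg²⁺ apart until the reaction starts and measures within the 30 seconds or so before solid forms. Here the curve has already leveled off by 0.4 mM, more than tenfold below that limit. Even if each PPi bound two magnesium ions, over 9 mM of the 10 mM Mg²⁺ would remain. The added concentrations can be used as they stand, with no special mixing order or shortened sampling window.

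5. She should therefore analyze the data in the usual way. She fits each complete time course to the exponential in step 3 and checks that the residuals show no trend.

6. She then plots the seven values of k against PPi and fits the hyperbola by nonlinear regression. Its plateau is kmax, and the concentration giving half that rate is Kd,app.

7. Finally, she reports both constants with their uncertainties. They are apparent values because translocation and product release can contribute to them, and they answer the question she asked.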